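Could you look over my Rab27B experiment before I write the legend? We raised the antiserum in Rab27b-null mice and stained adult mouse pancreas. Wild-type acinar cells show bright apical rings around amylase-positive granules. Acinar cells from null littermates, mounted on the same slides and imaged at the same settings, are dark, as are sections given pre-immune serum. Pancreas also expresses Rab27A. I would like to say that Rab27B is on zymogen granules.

An antiserum's signal sums every protein it binds, and serum from a knockout animal can still bind that animal's remaining paralogs. This misleads when the target is scarce and a relative occupies the same compartment. Your matched null acinar cells are dark, however, so Rab27A does not account for the rings. Go ahead with the usual analysis. Draw line profiles across granules, score the fraction with a ring in each mouse, and show the null panel alongside. You can report that Rab27B localizes to zymogen granules in these cells.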